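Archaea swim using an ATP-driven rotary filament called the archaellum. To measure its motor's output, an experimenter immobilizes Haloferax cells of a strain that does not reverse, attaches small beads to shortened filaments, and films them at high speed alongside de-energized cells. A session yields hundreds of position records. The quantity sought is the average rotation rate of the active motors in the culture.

Each record combines circular motion with random jitter, so tight orbits blur into spots. Retaining only visible rings can sacrifice most motors and overrepresent slow ones, while counting turns within spots undercounts them.

Jitter, however, has no preferred direction. In the two-sided power spectrum of x + iy, rotation makes forward power F exceed reverse power R. Identify motors by sum(F − R)/sum(F + R) above the drift band, starting at 0.15 and demanding more if de-energized cells qualify. Then fit a Gaussian to each motor's F − R during steady rotation, and average the center frequencies.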